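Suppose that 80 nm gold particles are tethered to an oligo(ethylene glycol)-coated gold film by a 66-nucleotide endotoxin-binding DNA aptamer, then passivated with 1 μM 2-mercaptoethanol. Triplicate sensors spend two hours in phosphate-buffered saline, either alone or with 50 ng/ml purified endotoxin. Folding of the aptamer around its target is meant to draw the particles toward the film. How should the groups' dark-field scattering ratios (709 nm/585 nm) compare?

I'll start with what the colour measures. An 80 nm gold particle couples to its image charges in the film, and as the gap narrows, the coupled resonance strengthens and moves to the red. Scattering at 709 nm should then gain relative to that at 585 nm. A 66-nucleotide strand could stretch to a few tens of nanometres, but in saline it will be coiled to roughly several nanometres, where even a small contraction changes the coupling appreciably.

Could something else give that signal? Adsorbed protein could raise the local refractive index or alter the tether, but it would need to cover a substantial part of the gap region. Here I have only buffer and purified endotoxin. Even a 1% protein impurity would be just 0.5 ng/ml, facing a film coated to resist adsorption, so I can dismiss that. Salt can compact DNA too, but both groups spend the same two hours in the same saline.

Could endotoxin hide the signal instead? It forms aggregates, and one wedged beneath a particle might hold it up. To reverse the result, that would have to be the dominant way it binds. The gap is narrow and open at the sides, so bulky material is more likely to sit beside the contact, where its refractive index would add a slight red shift. At roughly 3–5 nM in monomer terms, the dose is also reasonable for appreciable binding to a nanomolar-affinity aptamer. If no binding or folding occurred, I would expect nearly equal ratios, because so little dissolved material cannot measurably change the bulk refractive index.

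I therefore expect the endotoxin sensors to show a higher 709/585 nm ratio than the saline controls, which should stay near baseline. The size of the increase will depend on the starting gap and the fraction of tethers that fold.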